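Check crypt attachment before using Mg²⁺-free buffer

Established adherent primary gut crypts can detach rapidly in Mg²⁺-free buffer. Omitting Mg²⁺ is the usual way to unblock NMDA receptors, so doing this in a crypt secretion assay can cost you the cultures and the experiment.

The likely explanation is that integrins need Mg²⁺ to grip the matrix, although this isn't established as the cause. Handling could be responsible instead: cold washes can soften a Matrigel coat, and bicarbonate buffer can drift alkaline outside CO₂.

First, take spare replicate wells through your full assay with 0 or 1.2 mM MgCl₂, matching temperature, pH and handling. Leave controls in warm medium. Count attached crypts in the same fields before and afterwards. This tests dependence on Mg²⁺, not integrin involvement. If crypts hold in both buffers, omit Mg²⁺ after confirming viability and secretion. If both lose more than the controls, correct temperature, pH, coating or washing, then retest. If only Mg²⁺-free wells lose crypts, keep Mg²⁺ in.

In that last case, first try 1.2 mM Mg²⁺ in both washes and stimulations. No safe minimum is established, so pilot 1.2, 0.6, 0.3 and 0.1 mM, and choose the lowest level that preserves attachment, viability and basal secretion. If no reduction is tolerated, try modest KCl depolarization to relieve the block. KCl itself triggers secretion, so match it in controls. The remaining Mg²⁺ can still block many NMDA channels, so a negative result does not exclude functional receptors.

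For GLP-1 secretion, the murine GLUTag line is a workable alternative, although its NMDA responses are not confirmed in primary cells. These cells keep normal viability and basal secretion without Mg²⁺. Run 2-hour assays in 120 mM NaCl, 5 mM KCl, 2 mM CaCl₂, 24 mM NaHCO₃, 15 mM HEPES, 10 µM glycine and 0.1% fatty-acid-free BSA (pH 7.4 at 37°C). Add 300 µM glycine and 100 µM glutamate when testing an antagonist, because its effect can be missed in the base buffer.

The warning applies to adherent crypt cultures. Whether it holds across coatings and buffers, or extends to brief washes, intact tissue or embedded organoids, isn't established. Omitting Mg²⁺ remains right for excised-patch NMDA recordings, which need no matrix attachment, and for releasing crypts from tissue with EDTA, where detachment is the aim.

If your question requires primary crypts, run the attachment check and use the lowest Mg²⁺ level they tolerate. If you need Mg²⁺-free conditions and your crypts will not hold, use GLUTag cells.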